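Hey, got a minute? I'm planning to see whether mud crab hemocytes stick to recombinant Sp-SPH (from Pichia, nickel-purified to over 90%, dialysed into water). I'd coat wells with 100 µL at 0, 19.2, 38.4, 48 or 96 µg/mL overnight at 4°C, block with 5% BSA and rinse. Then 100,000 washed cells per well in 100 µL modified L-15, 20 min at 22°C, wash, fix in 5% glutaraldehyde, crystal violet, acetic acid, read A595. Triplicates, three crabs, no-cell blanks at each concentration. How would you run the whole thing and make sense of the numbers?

Going through your materials, water is harmless because it's gone before the cells arrive. Crystal violet can stain glutaraldehyde-fixed protein, but your matched blanks subtract that.

Could the coating change survival? It would have to kill and detach a sizeable fraction within 20 minutes, which is unlikely for a rinsed, immobilised crab protein. Pichia glycans could activate hemocytes, though purification and rinsing should leave little free material. A similarly purified, unrelated Pichia protein would check specificity.

Handling matters more, since hemocytes clump and lyse readily. That should be manageable with cold anticoagulant and solutions matched to hemolymph osmolality.

I'd run it as planned. Coat, block and rinse, then bleed into anticoagulant, wash gently, resuspend in modified L-15 containing calcium and magnesium, and plate immediately, keeping crabs separate. After 20 minutes, wash evenly with isotonic saline, fix, stain, rinse and inspect the wells before dissolving in acetic acid. Subtract each matched blank, average triplicates, and compare with each crab's BSA-only wells, giving n = 3. A consistent rise means the coating promotes adhesion. An early plateau is unsurprising, since even 1.9 µg per well may saturate the plastic, so add lower concentrations if you want a full curve.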